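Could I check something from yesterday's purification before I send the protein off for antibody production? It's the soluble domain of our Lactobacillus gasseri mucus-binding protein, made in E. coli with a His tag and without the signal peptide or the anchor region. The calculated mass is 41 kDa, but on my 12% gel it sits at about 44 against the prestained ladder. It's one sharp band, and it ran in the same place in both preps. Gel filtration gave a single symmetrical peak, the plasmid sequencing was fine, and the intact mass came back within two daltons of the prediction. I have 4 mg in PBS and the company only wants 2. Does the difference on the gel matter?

No, the difference doesn't matter, and the protein is ready to send. An apparent 44 kDa for a 41 kDa protein is about 7% high, well within normal variation for SDS-PAGE. Migration depends on amino acid composition and SDS binding, and prestained ladders give only approximate sizes.

The intact mass is the measurement to trust. A match within two daltons, together with the sequencing, confirms that you made the intended protein, and the sharp band and symmetrical peak indicate a homogeneous prep.

PBS is suitable for immunisation, so send the 2 mg at the concentration and shipping temperature the company requests. Freeze the rest in small aliquots at −80°C for titrating the antiserum and as a positive control on blots, and ask for pre-immune serum when you place the order.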